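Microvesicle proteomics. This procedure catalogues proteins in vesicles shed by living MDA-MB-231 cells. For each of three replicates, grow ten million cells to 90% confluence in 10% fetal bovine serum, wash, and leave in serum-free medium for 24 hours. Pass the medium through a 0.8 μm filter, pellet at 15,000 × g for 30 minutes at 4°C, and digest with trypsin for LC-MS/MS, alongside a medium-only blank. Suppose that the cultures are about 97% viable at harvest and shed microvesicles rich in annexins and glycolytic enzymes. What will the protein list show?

From the cell's position, the first event is a wash and the abrupt loss of serum. Growth signaling falls within minutes to hours, and division slows, but glucose and amino acids remain available. The possible danger is that starvation turns ordinary shedding into apoptotic fragmentation. MDA-MB-231 cells generally tolerate a day without serum, however, and 97% viability argues against widespread death. They remain living, shedding cells, although their cargo reflects serum-free conditions.

The few cells that die still deserve an estimate, because a medium-only blank cannot reveal their debris. Three percent of ten million is 300,000 cells, containing roughly 60 μg of protein, against a vesicle yield of perhaps several to a few tens of micrograms. To dominate, a substantial share of that protein would have to pass the filter and then sediment. Most should not, since corpses and nuclei remain on the dish or filter, while leaked soluble proteins stay in the supernatant. A few percent carried through would contribute a microgram or two, enough to detect but probably a minority. Gentle filtration matters here, because forcing floating cells against the membrane would create more fragments.

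A shed vesicle, meanwhile, waits in the medium for up to a day, with its enzymes enclosed by a membrane. Most microvesicles are small enough to pass the filter, and the larger of these pellet during the cold spin, while most exosomes remain suspended. Their cargo should reach digestion largely intact.

The list should therefore show prominent annexins, such as A1, A2 and A5, and glycolytic enzymes, such as GAPDH, enolase and pyruvate kinase, alongside actin and membrane proteins. Some residual bovine proteins, histones and organelle proteins will also appear. It will be a reasonable catalogue of a microvesicle-enriched fraction from living, serum-deprived cells, although an individual minor hit would need confirmation as true cargo.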